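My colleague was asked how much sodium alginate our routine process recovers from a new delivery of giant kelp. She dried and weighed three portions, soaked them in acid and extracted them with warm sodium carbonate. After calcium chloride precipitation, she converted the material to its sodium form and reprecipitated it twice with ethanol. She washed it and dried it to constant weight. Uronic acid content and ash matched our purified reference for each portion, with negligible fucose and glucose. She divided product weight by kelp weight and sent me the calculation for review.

Establish what was on the balance before accepting its weight as alginate. Here the record settles that question, because each final product has the measured composition of purified sodium alginate. Her calculation is the right one.

Weighing goes wrong when seaweed is treated only with very dilute acid or alkali and the first calcium pellet is taken as the product. Those conditions free fucoidan while leaving much of the alginate behind, and the pellet can weigh several times as much as the alginate within it. Her acid soak was only a pretreatment. Carbonate then dissolved the alginate, and reprecipitation cleaned it up.

I reviewed the work in this order.

1. I confirmed the product's identity. Negligible fucose would not have been enough, since salts or glucans could still add weight. Her uronic acid, glucose and ash results cover those possibilities.

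2. I checked the numerator. The material was washed and dried to constant weight, and the analyses describe that same final material.

3. I checked the denominator. She weighed the dry kelp before the acid soak, so the yield refers to raw seaweed. The report should say so, because pretreatment removes mass and a pretreated basis would give a higher percentage.

4. I repeated the arithmetic for each portion, using yield (%) = 100 × dry sodium alginate mass ÷ dry raw kelp mass.

5. I checked that the result answers the request. We wanted the amount our process recovers, so any alginate remaining in the residue or discarded liquids is properly left out.

I approve the calculation as it stands. She can report the mean and standard deviation of the three portions as purified sodium alginate yield, and compare it with earlier deliveries processed and expressed in the same way. No further assay or correction is needed.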